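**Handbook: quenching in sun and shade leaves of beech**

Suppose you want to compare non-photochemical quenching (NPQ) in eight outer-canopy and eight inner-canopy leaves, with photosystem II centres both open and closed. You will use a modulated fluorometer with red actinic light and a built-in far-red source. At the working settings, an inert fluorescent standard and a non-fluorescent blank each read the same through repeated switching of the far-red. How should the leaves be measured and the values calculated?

Applying a far-red correction out of habit would put an error into these results. Such a correction is meant for instruments whose far-red source raises the measuring-light intensity, which inflates Fo′ and lowers calculated open-centre NPQ. That fault shows as a step on the standard, while an added offset shows on the blank. Here both are steady, so Fo and Fo′ can be compared directly.

1. Keep the stated working settings, because the steady readings apply to those settings.
2. Dark-adapt the leaves overnight without letting them dry, and record Fo and Fm. These are the references for all later quenching.
3. Give each leaf a rising series of red-light steps. Ten minutes per step, from 25 to 1,135 µmol m⁻² s⁻¹, is one workable schedule. Keep the leaf still, since movement changes the signal.
4. Interrupt the red light for 10 seconds after each step and read Fo′ under far-red, which reopens the centres. Record F′ just before a 1-second pulse of 8,000 µmol m⁻² s⁻¹, and Fm′ during it.
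5. Allow for photosystem I, which contributes to every reading. One option is to subtract a constant estimate throughout.
6. Calculate NPQopen = (Fo/Fo′ − 1) × Fm/Fo and NPQclosed = Fm/Fm′ − 1.
7. Look for relaxation during reopening by regressing Fm/F′ − 1 on Fm/Fm′ − 1. Use pairs taken within a second, with centres almost fully and equally open before each pulse. The intercept should approach Fm/Fo − 1, and a slope matching the direct NPQopen/NPQclosed ratio argues against relaxation.
8. Keep the two NPQ values separate, because they need not agree on a sound instrument. The open value is about a third lower in wild-type Arabidopsis, and beech may have a different ratio.

Compare the sun and shade leaves using these values, with no far-red correction.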